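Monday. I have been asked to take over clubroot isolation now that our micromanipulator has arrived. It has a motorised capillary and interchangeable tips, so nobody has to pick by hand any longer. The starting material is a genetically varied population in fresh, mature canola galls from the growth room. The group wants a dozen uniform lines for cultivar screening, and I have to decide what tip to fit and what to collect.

I could catch individual spores, but better aim won't make them infect, and most would fail. I'll fit a wide tip, lift single intact host cells from digested gall, rinse away loose spores, and give each pot one cell's entire contents. Thousands of spores sounds hopelessly mixed to me, yet the resulting isolates are usually nearly pure, probably because each cell holds mainly one genotype. They also establish far more dependably. I'll sequence every line beside its parent, using the same filters, and keep those with mixed calls at about 1% of SNPs or less.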